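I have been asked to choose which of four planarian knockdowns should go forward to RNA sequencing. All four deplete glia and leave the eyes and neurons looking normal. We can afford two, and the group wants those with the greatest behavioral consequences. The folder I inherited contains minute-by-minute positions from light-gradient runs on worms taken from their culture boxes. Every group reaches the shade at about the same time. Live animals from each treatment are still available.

I should rank these knockdowns by how much their phototaxis deteriorates after sustained stimulation. The existing runs describe rested animals, which can do well with few glia, so choosing from them could mean spending the budget on noise.

I will collect fresh five-minute baselines, including RNAi controls. Each dish then gets 20 minutes on an orbital shaker at 70 rpm, with an LED lamp 25 centimeters overhead and no warming of the water. Spare controls go first, and I will ease the settings if they struggle. Retesting must follow at once, in staggered batches, because I do not know how quickly worms recover.

With darker positions scored higher and nonarrivals retained, my ranking value is (knockdown after − knockdown before) − (control after − control before). I will estimate it allowing for batches and repeated measurements, then favor the two most convincingly negative candidates.

This approach has little replication behind it, so I want the ranking to hold in another batch before we order libraries. Even then, these genes could be acting through other tissues.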